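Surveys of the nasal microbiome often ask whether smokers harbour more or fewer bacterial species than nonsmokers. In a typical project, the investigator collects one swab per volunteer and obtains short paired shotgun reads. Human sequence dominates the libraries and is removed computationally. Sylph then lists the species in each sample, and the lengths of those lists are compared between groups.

The length of each list depends heavily on host removal. Very-sensitive-local Bowtie2 alignment of unpaired mates can shorten it by roughly two-thirds, even for previously cleaned reads. Because mainly rare species disappear, overall composition barely moves, and viral simulations may give no warning.

The investigator should therefore filter real samples against T2T-CHM13 both this way and with default end-to-end alignment, retaining pairs whose mates both pass. After identical profiling, each sample's loss is 1 − (sensitive richness / default richness). Neither count is established as correct, so the smoking comparison should be reported under both filters.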